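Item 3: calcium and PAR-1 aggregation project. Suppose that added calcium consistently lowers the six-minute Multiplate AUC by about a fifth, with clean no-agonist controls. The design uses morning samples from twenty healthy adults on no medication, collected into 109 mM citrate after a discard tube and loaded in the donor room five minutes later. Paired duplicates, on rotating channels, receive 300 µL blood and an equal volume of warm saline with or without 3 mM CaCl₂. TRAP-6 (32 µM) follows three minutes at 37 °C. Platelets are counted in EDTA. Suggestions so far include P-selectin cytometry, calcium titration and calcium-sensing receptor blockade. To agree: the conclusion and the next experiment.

Five minutes after venepuncture, the platelets may still be transiently activated by collection. They are then diluted, warmed and stirred for three minutes before recording begins. In plain saline, citrate keeps free calcium very low. In the other cuvette, partial recalcification makes integrin-dependent adhesion and aggregation easier, so some platelets could clump or coat the electrodes before TRAP-6 arrives.

Multiplate reports the rise in impedance from the start of measurement. Anything deposited earlier becomes baseline, and platelets already in clumps are less available to respond. Calcium could therefore lower the AUC by promoting early aggregation. Clean no-agonist traces argue against continuing aggregation or clotting during recording, but cannot exclude an episode that finished beforehand or clumps that stayed in suspension. The EDTA count describes the donor's blood and misses events in the cuvette.

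Other explanations are less pressing. Pairing removes donor differences, rotation deals with channel bias, and the added volumes match. The discard tube reduces tissue factor contamination, while the citrate remains in excess of calcium, making frank coagulation less likely. None of these protections reveals what happens during incubation.

The supportable conclusion is that added calcium reduces the recorded TRAP-6 response in very fresh citrated blood. Inhibition of PAR-1 signalling has not been shown. A titration could give a convincing dose response under either explanation, receptor blockade presumes a mechanism, and P-selectin measures secretion without establishing how many platelets remain single.

The next experiment should count single platelets in a few donors, using fixed aliquots from parallel cuvettes at loading and at three minutes, with and without calcium. Fixation matters because EDTA alone can disperse loose aggregates. Run this, with the usual AUC measurement, on blood aged five minutes and on the same blood rested for thirty. If calcium depletes single platelets before agonist, and resting diminishes both that loss and the AUC deficit, attribute the effect to premature aggregation and adopt the rest. If counts hold and the deficit persists, proceed to calcium titration.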